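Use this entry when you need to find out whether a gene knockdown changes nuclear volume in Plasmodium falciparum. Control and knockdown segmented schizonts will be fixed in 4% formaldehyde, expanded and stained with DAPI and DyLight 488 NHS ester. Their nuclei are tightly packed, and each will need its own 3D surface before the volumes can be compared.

1. Prepare the dye at 10 µg/mL in 3% BSA/PBS, with DAPI and any secondary antibodies. BSA, perhaps by changing where dye accumulates, brings out nuclear, parasite and red cell membranes. Plain PBS highlights dense organelles, leaving less guidance on where neighbouring nuclei end.

2. Stain the expanded, blocked gels for 2.5 hours at room temperature in darkness. Keep BSA in this solution, because the earlier block will not give outlines.

3. Use and record the same diluent for both groups, so that staining differences cannot masquerade as a phenotype.

4. Build automatically thresholded 3D surfaces from DAPI and inspect them against the nuclear rims. Two merged nuclei would register as one large one.

5. On a few cells, also try subtracting the NHS channel from DAPI. This will not necessarily help, so retain it only if it matches manual counts better without eroding nuclei, which would reduce their volumes.

6. Divide each volume by the cube of its gel's linear expansion factor, and compare the groups using one segmentation procedure throughout.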